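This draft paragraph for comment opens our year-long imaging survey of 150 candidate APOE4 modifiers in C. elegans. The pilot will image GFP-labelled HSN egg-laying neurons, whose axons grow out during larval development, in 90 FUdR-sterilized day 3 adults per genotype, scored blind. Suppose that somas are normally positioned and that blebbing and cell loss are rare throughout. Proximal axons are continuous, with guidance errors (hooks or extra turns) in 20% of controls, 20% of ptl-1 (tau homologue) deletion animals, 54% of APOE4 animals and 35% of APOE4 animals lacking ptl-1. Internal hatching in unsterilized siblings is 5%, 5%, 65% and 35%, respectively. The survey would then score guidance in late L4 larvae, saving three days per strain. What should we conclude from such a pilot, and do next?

Taken at face value, your pilot shows that APOE4 adds 34 percentage points of abnormal axons with ptl-1 present and 15 without it. Deletion alone changes nothing, and internal hatching follows the same pattern. Blind scoring makes observer bias unlikely, and rare cell loss argues against selective survival. With 90 animals per genotype, the APOE4 effect is convincing and partial suppression is reasonably supported.

Moving to L4 requires something further, namely that the abnormal shapes already exist then. Hooks and turns are conventionally called guidance errors because, in developmental mutants, the adult axon preserves the route its growth cone took. That reading holds only if the axon keeps its shape afterwards. You have looked only at day 3 adults, carrying a protein associated with age-dependent neuronal damage. From general knowledge of worms, ageing neurons can kink and sprout, and the proximal HSN axon lies beside the vulva, where it is exposed to mechanical strain. A correctly guided axon could therefore acquire these shapes later.

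Do the other observations exclude that? Normal soma positions show that migration succeeded, offering no evidence of an early defect. Continuous axons without blebs exclude gross degeneration but not remodelling. Internal hatching is an adult outcome and cannot date the lesion. FUdR removes damage from hatched larvae as an explanation in the imaged animals, but it does not stop ageing. Dependence on a tau homologue fits either outgrowth or maintenance.

I consider the timing unresolved, and adult onset is plausible enough that an L4 survey risks spending a year scoring animals before their phenotype appears. Conclude only that APOE4 causes abnormal adult HSN axon morphology, probably partly through ptl-1, and drop the word guidance for now.

Next, image the same four genotypes at late L4 and in day 3 adult siblings, using the pilot's numbers and scoring. Adopt L4 if the APOE4 excess and its suppression are already comparably clear there; otherwise, run the survey on day 3 adults.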